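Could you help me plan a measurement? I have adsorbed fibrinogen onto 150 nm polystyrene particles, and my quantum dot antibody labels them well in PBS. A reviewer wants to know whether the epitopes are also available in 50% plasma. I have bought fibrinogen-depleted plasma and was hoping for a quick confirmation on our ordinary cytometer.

Expect only about 5–20% of your PBS signal, even with depletion and an intact coating. That range comes from few systems, so measure yours.

Single particles will vanish in noise. Increase their concentration until many together give clear scatter, then keep it constant. Titrate antibody to saturation in both media, read unwashed, and compare background-corrected plateaus.

Then swap the order. Wash plasma-treated particles before labelling in PBS, and put labelled, washed particles into plasma. Full signal in both excludes protein loss and quenching, leaving impeded binding. Check residual fibrinogen to exclude competition.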